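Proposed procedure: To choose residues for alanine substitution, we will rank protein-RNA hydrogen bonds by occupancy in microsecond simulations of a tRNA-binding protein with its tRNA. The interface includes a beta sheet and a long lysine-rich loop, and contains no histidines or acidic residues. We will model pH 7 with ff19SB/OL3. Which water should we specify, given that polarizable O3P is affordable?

Comments: Protonation is the customary concern, but this interface lacks the usual ambiguous residues.

More important, the ranking depends on competition between solvent and binding partner, described by separately fitted parameters. Any mismatch can break contacts that really persist.

Probably for this reason, O3P with ff19SB/OL3 can disorder the protein over hundreds of nanoseconds, beginning in regions like your loop. Its lysines would look dispensable and go untested. OPC may hold for 500 ns and still lose intricate RNA structure later, and sparse evidence says that interfaces can go too.

1. Specify fixed-charge water, comparing ff19SB/OL3 in OPC with ff14SB/OL3 in SPC/E.
2. Begin with about four 500 ns replicas apiece, and plot interface and tRNA tertiary contacts against time, including all extensions.
3. View any unusually mobile stretch for damage before treating its motion as real.
4. Rank bonds in both setups under strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) criteria, comparing like with like.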